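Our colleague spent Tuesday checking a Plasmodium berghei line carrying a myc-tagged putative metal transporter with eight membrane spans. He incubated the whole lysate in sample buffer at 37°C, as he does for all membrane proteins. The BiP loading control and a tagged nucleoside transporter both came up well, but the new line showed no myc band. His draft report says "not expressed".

That conclusion is premature. Mild as it seems, 37°C can leave one very hydrophobic protein invisible while other multipass proteins survive, so neither control settles the matter. He should write "unconfirmed" and try room temperature before anything else. This requires a new pellet, because any aggregation may be permanent. After DNase I digestion and addition of Laemmli buffer, he should compare unwarmed and 37°C portions held for 45 minutes, with untagged controls and a long exposure. How often this helps is unknown, but the extra lane belongs on every first attempt.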